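A fly genetic driver named for the peptide sNPF is meant to mark the neurons that contain it. One such line lights up some brain regions reliably but rarely marks the relevant clock neurons, possibly because it captures only part of the gene's regulation. Brightness in one place says little about another.

Heat shock, given with a drug, is meant to unlock DNA barcode editing throughout a zebrafish embryo. A single shock leaves most barcodes untouched, probably because the unlocking enzyme appears too briefly. With either tool, unmarked cells are easily written off, although they belong to the population of interest.

Users of our recording facility should bear this in mind for proposals like the following.

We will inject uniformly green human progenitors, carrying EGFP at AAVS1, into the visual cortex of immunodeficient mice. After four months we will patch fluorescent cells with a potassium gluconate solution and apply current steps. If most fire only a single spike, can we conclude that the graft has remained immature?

This proposal lets the marked cells speak for everyone, on the strength of their appearance four months earlier. Any neurons without EGFP would be overlooked like the clock neurons or the unswitched fish cells, and their firing would go uncounted. The difference is that these cells start out labelled, so better initial coverage is no cure.

Grafted progenitors can silence a reporter as they become neurons, and AAVS1 does not guarantee protection. Green cells may thus understate maturity and connectivity, though the evidence is only qualitative, and the graft could truly be immature. We ask you to stain for human nuclear antigen and compare native EGFP visibility in NeuN-positive cells with that in SOX2- or DCX-positive cells. Lower visibility among mature cells indicates biased sampling. Before describing the whole graft, also record nonfluorescent cells, fill them with a red dye, and verify that they are human neurons.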